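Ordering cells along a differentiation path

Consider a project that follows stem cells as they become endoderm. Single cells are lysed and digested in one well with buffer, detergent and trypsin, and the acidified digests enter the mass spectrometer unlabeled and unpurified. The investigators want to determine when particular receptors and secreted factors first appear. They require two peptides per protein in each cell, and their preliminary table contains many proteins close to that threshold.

The apparent onset of a protein depends on how many of its peptides can be detected. Receptors and secreted factors are often rich in disulfides. An unreduced digest forfeits their cysteine peptides, so they may cross the threshold late or never.

The remedy is reduction without alkylation. Dithiothreitol (DTT) maintains free thiols during proteolysis, and low pH then preserves them without further reagents. Protein identifications may increase by somewhat under a tenth, and precursors by roughly twice that.

As a starting formulation, give each cell 1 µL of fresh mix comprising 1 mM DTT, 100 mM TEAB (pH 8.5), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Paired proteases miss fewer cleavages. Hold at 50 °C for two hours without drying, quench promptly to about pH 2 with 3 µL of 0.5% TFA, and keep chilled. Specify unmodified cysteine in the search. Alkylation remains necessary if peptides will return to neutral or basic pH.

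Because laboratories report inconsistent benefits, first compare target coverage with and without DTT in similarly sized cells from one stage, searching each run independently.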